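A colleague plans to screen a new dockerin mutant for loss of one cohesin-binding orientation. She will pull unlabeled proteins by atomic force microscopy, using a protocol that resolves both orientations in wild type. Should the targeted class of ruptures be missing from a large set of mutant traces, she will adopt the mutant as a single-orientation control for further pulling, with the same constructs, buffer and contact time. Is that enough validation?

Yes, her plan is sound. A knockout can be illusory when it is judged on a dye-bearing protein that will later be used bare. In the Ruminococcus champanellensis dockerin mutant R191A/L195E, for instance, an acceptor label suppresses an orientation that dominates in dye-free pulling.

Her proteins carry no dye at either stage. Wild type shows that the assay can see the orientation in question, and the control will be used under the conditions in which it was screened. She should run the screen as written and adopt the mutant if those ruptures are missing.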